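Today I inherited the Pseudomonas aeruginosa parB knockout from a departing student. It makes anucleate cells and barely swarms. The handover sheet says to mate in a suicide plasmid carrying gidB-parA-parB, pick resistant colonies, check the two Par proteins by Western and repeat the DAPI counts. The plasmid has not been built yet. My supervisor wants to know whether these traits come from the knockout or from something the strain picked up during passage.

The sheet stops one crossover too soon. Those resistant colonies could give perfect-looking ParA and ParB bands and still shed anucleate cells and swarm badly. I might then wrongly blame passage. Dosage sensitivity is the likely reason, though the evidence is only qualitative and from one null allele. I will keep an integrant to see for myself.

What I really need is the original locus back, so sacB goes into the plasmid now. After integration I will select on sucrose, then use PCR and sequencing to find clones free of backbone, duplication and knockout allele.

I will grow wild type, knockout, integrant and revertant together, because minimal medium and stationary phase both raise the mutant's anucleate fraction. About 1,000 cells should expose the defect, but claiming full rescue takes at least 5,000. I will also check growth, swimming, swarming, both proteins and ParB foci.

A recovered revertant ties the traits to this region, although ParA loss could contribute. Passage becomes a serious suspect if a verified revertant stays sick.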